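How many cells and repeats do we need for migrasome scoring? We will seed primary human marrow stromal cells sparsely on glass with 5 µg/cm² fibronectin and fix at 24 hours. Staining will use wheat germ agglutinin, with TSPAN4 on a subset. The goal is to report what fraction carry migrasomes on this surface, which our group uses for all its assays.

Best answer: A general membrane stain can invite misidentification, but your TSPAN4 subset addresses that. You are also using a condition associated with one route to a structure that has two, which can shortchange anyone seeking maximum output. These cells form migrasomes at retracting edges even without crawling, and poly-L-lysine gives more per cell than fibronectin, probably by retaining fibres better.

For that to mislead you, you would have to treat your number as the best the cells can do. You are describing one specified surface, and a higher yield elsewhere cannot change its value.

Keep the fibronectin. Score over 150 cells per replicate in three independent experiments, examining each cell's whole outline and recording detached migrasomes separately. Report the fraction from each experiment, expecting roughly 25–40%.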